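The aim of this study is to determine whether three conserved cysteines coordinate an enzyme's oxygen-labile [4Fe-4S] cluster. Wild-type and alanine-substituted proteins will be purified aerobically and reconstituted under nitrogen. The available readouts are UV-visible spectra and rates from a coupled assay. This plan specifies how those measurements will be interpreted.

**Comparisons.** We will analyze all singles, all pairwise doubles and the triple. The reconstituted triple will be the provisional negative control and will estimate nonspecific absorbance. Singles cannot be assumed negative, since reconstitution can leave them with near-normal spectra and roughly two-thirds activity.

**Spectra.** The primary spectral outcome will be variant A410/A280 divided by wild-type A410/A280 immediately after purification, with air exposure matched. We will report it beside the same quantity after identical reconstitution and desalting. An early deficit that later disappears will be read as weakened cluster binding masked by reloading.

**Activity.** Rates at equal protein amounts will share one axis. Enzyme and time titrations will establish linearity, and replication will be sufficient to detect a 30% reduction.

**Interpretation.** Progressive loss from singles to triple in folded proteins will support ligation. An active single will not exclude a residue. Cluster type will require EPR and iron and sulfide analysis.

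**Limits.** Evidence for such tolerance is sparse, so a pilot will test it here. We will not infer cellular function from reconstituted activity.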